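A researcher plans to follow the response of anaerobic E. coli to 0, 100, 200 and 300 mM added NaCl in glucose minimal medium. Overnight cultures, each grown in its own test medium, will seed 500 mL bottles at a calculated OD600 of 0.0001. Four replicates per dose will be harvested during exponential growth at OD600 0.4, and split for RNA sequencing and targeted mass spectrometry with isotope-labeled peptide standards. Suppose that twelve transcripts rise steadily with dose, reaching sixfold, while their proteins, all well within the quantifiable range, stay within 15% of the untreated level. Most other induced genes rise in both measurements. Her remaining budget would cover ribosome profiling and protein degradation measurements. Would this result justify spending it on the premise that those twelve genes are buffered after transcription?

A flat protein beside a rising transcript could simply mean that the protein has not caught up, so I would look at timing first. Your cultures adapt overnight, then grow 4,000-fold, about twelve doublings, in the same medium. Inherited protein is negligible and the initial salt shock is long past, so lag is not a credible explanation. Slower growth in salt does not explain it either, since less dilution would raise a stable protein made at an unchanged rate. A general fall in translation or a normalization shift should also affect the other induced genes, yet most of those rise in both measurements.

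Could the mass spectrometry be hiding an increase? These proteins are well within the quantifiable range, and the labeled standards correct for ion suppression. They do not correct for incomplete extraction or digestion, but those losses would have to cancel the induction almost exactly at every dose. A peptide shared with an abundant, unchanging paralog could mask a rise, though that is unlikely across twelve targeted assays, which are normally built on unique peptides.

On the RNA side, a gene count measures fragments mapping to a locus, which need not be translatable message. Salt-induced antisense RNA or a partial transcript could raise the count without any more protein being made. Nothing you describe points to that, and your existing reads let you look at little cost. Noise is a poor explanation for a steady trend across four doses with four replicates each.

So yes, I am fairly confident this result would justify the expense. Confirm that the extra reads span each coding sequence, on the sense strand if your libraries are stranded, then go ahead. Reduced translation per transcript and faster degradation are the leading explanations, and your two measurements are the right ones to separate them.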